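A movement scientist would naturally assume that volunteers told to stop aiming have stopped. Any remaining deviation in their reaches, after practice with a rotated cursor, is then scored as unconscious learning. But some deliberate aiming probably survives the instruction, so unconscious learning can seem to improve when it has not.

In general, removing the command for an activity does not guarantee its absence, and whatever persists gets attributed to something else.

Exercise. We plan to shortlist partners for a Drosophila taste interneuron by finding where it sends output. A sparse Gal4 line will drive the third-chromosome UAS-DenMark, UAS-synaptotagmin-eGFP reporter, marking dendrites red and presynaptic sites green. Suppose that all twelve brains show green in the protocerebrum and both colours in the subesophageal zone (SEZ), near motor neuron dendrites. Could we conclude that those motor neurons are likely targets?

Solution. The inference treats a reporter without Gal4 as entirely idle, although idle systems may do enough to register. Lack of Gal4 corresponds to the instruction to stop, and stray GFP to the lingering aim. The error would add output sites, sending us after partners that the neuron may never contact. The resemblance is only logical, and cannot tell us where stray signal would appear.

That comes from limited, qualitative experience: this stock can stain the SEZ green with unrelated drivers, probably independently of Gal4. Twelve agreeing brains are no defence, since all carry it.

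Cross the stock to flies lacking Gal4, and stain and image the progeny alongside the experimental brains at identical settings. Keep only puncta that clearly exceed these controls and follow branches mapped with a membrane marker. Meanwhile, report that the labeling suggests SEZ input and protocerebral output, and leave the motor neurons as neither supported nor excluded.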